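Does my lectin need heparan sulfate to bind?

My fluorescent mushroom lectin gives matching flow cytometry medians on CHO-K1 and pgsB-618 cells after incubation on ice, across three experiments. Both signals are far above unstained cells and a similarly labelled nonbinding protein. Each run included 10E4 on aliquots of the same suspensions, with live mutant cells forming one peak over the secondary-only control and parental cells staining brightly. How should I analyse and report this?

Make the ordinary comparison. Your data support binding that is independent of heparan sulfate (HS) under these conditions.

Matching signals mislead when a mutant culture contains HS-producing cells, which can take over within weeks even at low passage. The difference between lines then shrinks in proportion to the share of those cells. However, 10E4 detects HS, and your aliquots show, cell by cell, that the mutant was negative and the parent positive in the very suspensions you assayed. Mixing does not explain your result, and there is no reason to subclone.

You can finish with the files you have.

1. Gate live single cells consistently in both lines, and export the median lectin fluorescence for every sample.

2. Subtract each line's own unstained median, since autofluorescence can differ between lines.

3. Treat the nonbinding protein the same way and plot it beside the lectin. Its much lower signal shows readers that assay background is not producing the match.

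4. Within each experiment, subtract the corrected mutant value from the corrected parental value. This estimates the binding lost in the mutant. Divide by the corrected parental value if you want it as a fraction.

5. Show all three differences, with their mean and a confidence interval. Use experiments as the replicates, rather than individual cells. The interval tells readers how large a contribution could have gone undetected.

6. Include the antibody histograms in the figure, and state the lectin concentration and incubation temperature.

A suitable sentence would be: "The lectin bound similarly to HS-positive parental cells and HS-negative mutant cells on ice, supporting HS-independent binding at the concentration tested."

Keep the claim to that scope. The antibody reports on HS alone, so it tells you nothing about other glycosaminoglycans, sialylated glycans or sulfated lipids. Identifying what the lectin does recognise is a separate question, and you can report this result without answering it.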